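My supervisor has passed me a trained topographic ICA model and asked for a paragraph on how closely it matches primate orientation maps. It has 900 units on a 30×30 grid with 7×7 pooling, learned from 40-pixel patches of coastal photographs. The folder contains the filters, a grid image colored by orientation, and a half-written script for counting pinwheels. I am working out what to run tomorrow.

Above all, I must put each unit at its receptive-field center in the image patch and look for domains there. The grid could stand in for cortex only if it were smoothly retinotopic. Topographic ICA groups units by energy correlations, which gives just local order, so faraway clusters can cover one location with orthogonal orientations. The script would flatter the model.

I'll get the centers from Gabor fits, rejecting any with mean absolute error above 12.5% of the filter's range. That should cost under 5% of units. I'll color the dots cyclically by orientation modulo 180°, leave them unsmoothed, and keep the grid image only for comparison.

Then I'll divide the units into K equal orientation ranges for K = 4, 5 and 6. For a class of M units, I'll histogram the centers in B equal spatial bins, with B close to M. Their divergence from a regular lattice is D = Σ p log(pB), where p is each bin's fraction and empty bins add zero. Its percentile comes from 10,000 sets of M uniformly random points in the same region.

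If D is typical, I have no detectable domains. If it is in the lowest 5%, like orientations are spread more evenly than chance. Either counts against primate-like organization. A high D settles nothing, because uneven placement of all centers also raises it, so I'll shuffle orientations among the fixed centers as a control. I'll also confirm that I can detect synthetic domains with this unit count, field size and realistic scatter. Coverage won't help, since scrambled maps cover very well.

I expect failure, but the evidence behind that expectation is narrow and lacks a matching test in animals, so our configuration needs its own check. Spacing and pinwheels get measured only if domains survive. If they don't, I won't write "rodent-like", because rodent cortex lacks the domains this grid has.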